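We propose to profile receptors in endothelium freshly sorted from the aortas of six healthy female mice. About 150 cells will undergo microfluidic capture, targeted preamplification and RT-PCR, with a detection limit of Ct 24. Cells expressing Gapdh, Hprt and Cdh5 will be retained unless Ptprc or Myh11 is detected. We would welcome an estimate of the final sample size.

Review. The retention rule treats the faintest signal like the strongest, and nobody examines what it rejects. Where genuine cases share a small departure from expectation, such a rule removes them as a class, and any survivors seem to vindicate it. In computational drug screening, demanding that receptor models reproduce a known binding pose can discard the one that would have found active compounds best.

The departure here is weak Myh11, which can occur in every freshly isolated aortic endothelial cell. The evidence is narrow, and transcription has not been distinguished from carryover. Still, the final sample could approach zero, falsely suggesting overwhelming muscle contamination.

Please replace absence of Myh11 with a quantitative limit, since some filtering remains necessary after sorting. Add smooth muscle cells from these aortas, and try the midpoint between the populations' median Cts, provided it sits in a clear gap. Keep candidates with later or undetected Myh11. Verify that they generally express Gpr116 and Eltd1, with Lgr6 and Mrgprf low or absent, and repeat the analysis with the limit moved by one or two cycles.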